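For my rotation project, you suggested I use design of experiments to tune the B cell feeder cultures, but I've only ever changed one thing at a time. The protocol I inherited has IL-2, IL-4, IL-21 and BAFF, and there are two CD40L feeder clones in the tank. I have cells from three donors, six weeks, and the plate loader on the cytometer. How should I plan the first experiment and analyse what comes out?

Start with a half-fraction factorial, which tests all five factors and their pairwise interactions in 16 conditions.

1. Generate the design in JMP or R's FrF2. Use both clones, ranked by CD40L staining, zero versus inherited doses for IL-2, IL-4 and BAFF, and one-fifth versus full dose for IL-21.
2. Add triplicate midpoints per clone to check noise and curvature, plus duplicate inherited-protocol controls, making 24 wells per donor.
3. Run all three donors, randomising positions and avoiding edge wells.
4. On day 7, count live CD19 cells with beads, with loader mixing on. Record viability and CD27/CD38 too.
5. Model log fold expansion using main effects, pairwise interactions and donor as a block. Plot interactions before dropping any factor. Compare the clones with and without IL-4, since it can lower viability and yield, especially with high CD40L. If so, omit it unless you need IgE switching.

Use weeks three and four to refine the important doses, then confirm against the inherited protocol. Freeze cells for every round now.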